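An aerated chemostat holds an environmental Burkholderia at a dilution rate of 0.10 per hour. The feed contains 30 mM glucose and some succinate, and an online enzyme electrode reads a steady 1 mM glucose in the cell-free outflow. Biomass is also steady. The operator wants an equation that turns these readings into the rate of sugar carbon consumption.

The electrode detects only glucose, so any gluconate leaves the vessel uncounted. Burkholderia can convert most of its glucose to gluconate even when no glucose dehydrogenase is annotated.

Let D be the dilution rate, F the feed glucose, and G and A the outflow glucose and gluconate. Glucose is taken up at rate u or oxidized at rate p, and gluconate is taken up at rate v. At steady state, the balances are:

D(F − G) = u + p

DA = p − v

Subtracting gives u + v = D(F − G − A). Any 2-ketogluconate, K, is subtracted likewise. Each compound has six carbons, so concentrations in mM give:

Carbon consumption = 6D(F − G − A − K) mmol/L/h.

The electrode alone implies 17.4, which is only an upper bound. If A were 20 mM and K zero, the answer would be 5.4.

Therefore, measure all three compounds in filtered outflow by proton NMR with an internal standard, and confirm that the feed contains neither acid. Repeat at each steady state, since no fixed correction applies. These balances determine total uptake but cannot separate p from v.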